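Cultured pieces of rat visceral fat are used to measure how angiotensin II suppresses the gene for a fat-processing enzyme. Tissue collected from fed animals midway through the light period responds. Tissue collected at lights-on, or after fasting, appears not to, probably because a signalling protein is then scarce.

Similarly, the yeast ADH2 promoter drives strong expression in cells grown on ethanol. It is weak in minimal-medium cultures that first exhaust glucose and then consume their own ethanol, possibly because protein synthesis is limited by then. In each case, knowing the present conditions is not enough to predict the response.

**Worked case**

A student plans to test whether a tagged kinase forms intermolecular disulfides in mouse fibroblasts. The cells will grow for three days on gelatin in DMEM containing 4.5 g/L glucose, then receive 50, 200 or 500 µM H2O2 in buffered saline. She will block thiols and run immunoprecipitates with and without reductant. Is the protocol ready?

The protocol varies the challenge but allows only one nutritional past. Physiological states outlast the diets that create them, so every sample may be unresponsive for the same reason. The growth medium stands where the rat's feeding and the yeast's first sugar stood, and the student risks declaring a sensitive kinase resistant.

This is only a suspicion for her system, since some proteins form disulfides readily in high glucose. It rests on p53 in HEK293T cells, where peroxide-induced complexes are nearly absent after high-glucose culture and reach diamide-like levels in low glucose. Unlike the fat, these cells respond better on less food, probably because glucose supports disulfide removal.

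She should add cultures grown and treated at 1 g/L glucose, because saline during exposure alone does not restore the p53 signal. She should pilot overnight and several days of adaptation, include untreated and 200 µM diamide controls in both media, and compare the two before calling any result negative.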